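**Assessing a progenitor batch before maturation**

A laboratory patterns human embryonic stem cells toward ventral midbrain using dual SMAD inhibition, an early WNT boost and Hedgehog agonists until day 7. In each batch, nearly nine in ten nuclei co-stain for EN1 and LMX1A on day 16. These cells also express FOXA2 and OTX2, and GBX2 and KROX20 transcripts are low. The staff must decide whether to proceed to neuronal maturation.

A hasty verdict would fault these batches for their short Hedgehog exposure and order a needless repeat. Early withdrawal is a concern when EN1 is low or unmeasured, because widespread FOXA2, LMX1A and OTX2 can conceal incomplete midbrain identity. Here, EN1 co-expression has been counted and is already high, as can happen with an early WNT boost. The remaining markers argue against hindbrain identity, and longer purmorphamine would probably add little. The laboratory should keep its schedule, mature the cells and routinely confirm that TH-positive neurons retain EN1 and FOXA2.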